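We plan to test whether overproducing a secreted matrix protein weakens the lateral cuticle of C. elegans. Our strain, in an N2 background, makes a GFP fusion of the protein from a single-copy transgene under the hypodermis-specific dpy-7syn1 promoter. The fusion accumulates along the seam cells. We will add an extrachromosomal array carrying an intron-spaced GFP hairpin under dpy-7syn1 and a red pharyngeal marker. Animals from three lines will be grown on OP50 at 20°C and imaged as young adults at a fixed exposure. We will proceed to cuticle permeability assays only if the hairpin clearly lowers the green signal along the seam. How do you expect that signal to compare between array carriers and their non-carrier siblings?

Your fusion collects along the seam, but it is made wherever dpy-7syn1 is active, and that is where its message must be destroyed. Because the hairpin uses the same promoter, it should appear in the right cells at about the right time. Secretion offers the message no protection, and N2 hypodermis is competent for RNA interference. OP50 is no obstacle either, since the worms make the double-stranded RNA themselves.

Protein made before silencing takes hold could linger in the matrix. However, the hairpin should be active from embryogenesis, and the cuticle is replaced at each molt. Most of what you see in a young adult should therefore have been made well after silencing began.

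The array also brings many copies of the promoter, which could compete for transcription factors. That would tend to dim the fusion further, so it would not hide a knockdown. Arrays are mosaic, but much of the hypodermis is one syncytium, where nuclei that retain the array can supply RNA for those that lack it. The red marker reports inheritance in the pharynx, so an occasional red animal may be poorly silenced, while any bleed into the green channel should stay in the head.

The most serious possibility is that the hairpin also affects your comparison animals. Silencing RNA can move between tissues and into offspring, and the non-carriers have carrier mothers. They could therefore start life partly silenced. Still, your target is expressed in the soma, where inherited silencing is generally poorly maintained, and you are imaging after four larval stages of growth. A finite maternal supply might narrow the difference, but it is unlikely to match continuous production within the hypodermis.

I expect carriers to have clearly less green signal along the seam than their non-carrier siblings, probably in all three lines, with some residual fluorescence and variation in strength. I am fairly confident of the direction and less sure of the size. Go ahead as planned, and include the original fusion strain in the same imaging session, using it to set an unsaturated exposure and to show whether the siblings retain full brightness.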